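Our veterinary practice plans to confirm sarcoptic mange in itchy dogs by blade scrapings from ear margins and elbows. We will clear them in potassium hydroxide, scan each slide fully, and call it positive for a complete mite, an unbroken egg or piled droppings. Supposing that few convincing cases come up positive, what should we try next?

**Best answer:** Your rule accepts the target only in certain shapes, and such rules turn every other shape into a negative. Cell biologists meet this with antithrombin, a protein that binds only some of the sugar motifs carrying a particular sulfate. Binding can vanish while most of that sulfate remains.

Your blade can chop mites, and larvae leave broken shells, so you may be rejecting slides that hold the diagnosis. Human scabies scrapings often contain only such fragments. For dogs, treat that as a suspicion.

Before scraping more, reread the negatives at 100× beside reference images. Record mite parts (legs, mouthparts, spiny body pieces) and split or halved eggshells in two separate columns. Have a colleague review doubtful scraps, and count how many dogs change category.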